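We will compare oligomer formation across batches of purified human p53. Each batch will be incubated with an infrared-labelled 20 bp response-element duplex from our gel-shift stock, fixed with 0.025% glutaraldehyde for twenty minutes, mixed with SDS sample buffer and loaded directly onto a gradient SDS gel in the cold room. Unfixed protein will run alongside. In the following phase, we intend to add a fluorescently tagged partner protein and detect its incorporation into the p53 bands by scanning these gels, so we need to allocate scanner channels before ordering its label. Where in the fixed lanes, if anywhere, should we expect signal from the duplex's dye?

The usual expectation is that the dye runs near the front. A 20 bp duplex is only about 13 kDa, SDS disrupts ordinary protein binding, and glutaraldehyde reacts far more readily with lysines than with paired bases. I would therefore expect little direct coupling of DNA to protein under such mild fixation.

However, release also requires the protein to let go. Your 0.025% glutaraldehyde is about 2.5 mM, a large excess over the lysines in micromolar p53, and twenty minutes allows multiple links within and between subunits. A 20 bp response element accommodates all four core domains, so you are fixing a tetramer already assembled around its DNA. Those links could brace the binding surface or cage the duplex without ever attaching to it.

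Would such a short duplex slip out? It is only about 7 nm long, so it should if the cores unfold. But you describe no heating step, and you load directly and run cold, all of which favour survival of a crosslinked fold. The duplex itself should remain well below its melting temperature. Infrared scanning also needs very little retention: one percent of a picomole is ten femtomoles, which is normally detectable. Most of the DNA could escape and still leave a band that looks like partner incorporation.

I would expect free duplex near the front, with a substantial chance of additional signal at the fixed tetramer and possibly larger species, but little at monomer or dimer. The retained fraction is uncertain and could vary with each batch's binding activity. Reserve that channel for DNA throughout the lane and order the partner's label for a spectrally separate one, using a fixed lane with duplex but no partner to check for bleed-through.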